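**When a correction creates the finding**

Adjusting one measurement by another works only if the second behaves as assumed. On exon arrays, a gene's overall change is subtracted from the change in each of its segments to detect splicing. If the gene-level algorithm exaggerates changes, segments of rising genes falsely appear to be skipped. The finding comes from the reference.

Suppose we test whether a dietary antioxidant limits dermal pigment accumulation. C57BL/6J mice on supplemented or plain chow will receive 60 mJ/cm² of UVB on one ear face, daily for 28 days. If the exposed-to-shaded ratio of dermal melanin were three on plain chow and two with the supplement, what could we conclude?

This score also has a second measurement built into it, whose changes will be credited to the first.

| Array | Ear |
|---|---|
| Segment signal | Exposed dermis |
| Gene estimate | Shaded dermis |
| False skipping | Overstated pigment gain |

The array's fault is computational, but the ear's is biological, so reanalysis won't repair it. On plain chow, shaded dermal melanin falls below normal and the total stays near normal. The supplement might therefore lower the ratio just by preserving pigment on the shaded side. We could conclude only that the faces are less unequal.

To say more, include sham-irradiated mice on each diet. Measure dermal melanin area per millimetre of ear, and express the exposed face, the shaded face and their sum relative to the matching shams. Then compare those three changes between diets.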